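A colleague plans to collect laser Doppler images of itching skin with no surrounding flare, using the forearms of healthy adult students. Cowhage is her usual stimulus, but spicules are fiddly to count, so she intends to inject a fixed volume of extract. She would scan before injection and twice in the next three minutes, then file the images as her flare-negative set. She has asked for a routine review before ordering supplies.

The stimulus needs changing. Cowhage owes its reputation for leaving little flare to spicule delivery, which dilates vessels over around 1 cm². Injected extract flares over about ten times that area and is painful more often, so her negative set would contain the very response she wants to exclude. Widespread flare requires mechano-insensitive C-fibres, and the injection presumably engages some of them. Injected chloroquine also flares widely and is no substitute.

She can keep her fixed volume by injecting 50 µL of 100 mM β-alanine or 0.04 mg/mL BAM8-22 intracutaneously, in sterile synthetic interstitial fluid at pH 7.4. Either gives mild itch without widespread flare in about four people out of five, often with mild pain. BAM8-22 may leave a little local redness.

She should add a vehicle site to show the needle's effect and a histamine site to show that the imager detects flare. Each trial's ratings and scans need checking before it is filed. I recommend approval once the extract is replaced with either solution.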